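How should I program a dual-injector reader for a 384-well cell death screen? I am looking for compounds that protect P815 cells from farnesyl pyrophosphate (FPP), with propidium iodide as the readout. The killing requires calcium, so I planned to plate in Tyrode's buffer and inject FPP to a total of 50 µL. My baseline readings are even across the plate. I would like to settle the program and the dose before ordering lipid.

Injecting FPP into calcium-containing buffer is the natural choice, but the lipid can precipitate there, so you probably pay for material that never reaches the cells. Keeping calcium out of the injector bottle alone won't fix that.

Use your second injector to deliver calcium last. Wash the cells twice in calcium-free PBS and plate them in 40 µL of 0.9% NaCl with dye and compounds. After 20–30 minutes, take a baseline and inject 10 µL of 5× FPP in saline. Mix and wait 10 minutes, keeping that interval identical across wells. Then inject 5 µL of 22 mM CaCl₂ to give 2 mM. Mix again, read for an hour, and divide by baseline.

Expect a response from around 10 µg/mL, whereas Tyrode's takes roughly three to six times as much. Titrate in small steps and budget for screening at 12–30 µg/mL. Wells given only FPP or only calcium should stay flat.

The buffers differ in more than calcium, so addition order isn't proven to explain the whole saving. Try both injector orders in saline on your first plate.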